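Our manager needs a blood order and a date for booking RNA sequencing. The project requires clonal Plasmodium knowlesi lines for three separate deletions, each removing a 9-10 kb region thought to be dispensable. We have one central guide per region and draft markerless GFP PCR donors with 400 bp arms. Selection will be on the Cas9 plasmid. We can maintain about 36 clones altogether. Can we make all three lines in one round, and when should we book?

One round is realistic, provided you increase the arms to at least 800 bp before ordering primers.

Your capacity depends on the edited fraction, p. A 95% chance of at least one positive requires ln(0.05)/ln(1 − p) clones per line. With 400 bp arms about 5 kb from the cut, p may be around one in seven, requiring twenty clones each, or sixty altogether. With 800 bp arms, expect about half, requiring five each. Order blood for twelve per line, which fits your limit and should give spares.

Extra guides need not be in the initial budget. Distant arms work reasonably well here, probably because cut parasites generally die unless they use the donor.

Schedule two to three weeks for recovery, then add your usual cloning and expansion time. Evidence across loci is lacking, so count green parasites in each recovered culture and recalculate. Junction bands cannot supply that fraction. Any deletion that slows growth may need earlier cloning.

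Confirm the sequencing date once clones show both junctions and loss of the deleted sequence.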